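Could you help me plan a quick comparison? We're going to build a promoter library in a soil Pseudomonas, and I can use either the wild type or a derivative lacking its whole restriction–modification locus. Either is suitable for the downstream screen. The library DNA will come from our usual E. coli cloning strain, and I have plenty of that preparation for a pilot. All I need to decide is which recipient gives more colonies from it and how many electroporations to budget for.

Most people would first electroporate the usual preparation into both strains and count colonies, and that is the right experiment here.

A whole-locus deletion becomes awkward when its gain in transformation is used to state how strongly the deleted system restricts. Losing a methyltransferase can release a methylation-dependent nuclease in some bacteria, so the gain may reflect one barrier disappearing and another appearing. You are choosing a recipient for one particular source of DNA. The net yield is exactly the quantity you need, whatever combination of barriers produces it.

1. Grow three independent cultures of each strain. Harvest them at the same growth stage, wash them identically and bring the competent cells to the same density.

2. Give each aliquot the same amount of your library preparation. Use the DNA amount, cell volume and pulse settings intended for the full build, so that the pilot predicts its yield.

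3. Recover all samples for the same time and plate serial dilutions on selective agar. Include your routine control without DNA for each strain.

4. Correct the counts for dilution and the fraction plated to obtain total transformants per electroporation. Divide by the micrograms of DNA added to obtain efficiency.

5. Take base-ten logarithms and subtract the wild-type value from the mutant value for each pair prepared together. Average those differences and back-transform the mean and its confidence limits. Record this as the net change in transformation with your preparation.

6. Divide the number of independent clones you need by the better strain's typical yield per electroporation. Round up and allow a few spare cuvettes for arcing or a weaker batch of cells.

If the yields are similar, take whichever strain is easier to handle. Otherwise, build the library in the one that gives more colonies.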